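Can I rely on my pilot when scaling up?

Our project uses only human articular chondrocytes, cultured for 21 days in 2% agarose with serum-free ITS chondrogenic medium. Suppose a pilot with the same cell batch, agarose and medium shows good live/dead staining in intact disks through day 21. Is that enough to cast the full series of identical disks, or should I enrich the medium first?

Survival results apply to the cell type and culture format that produced them. That matters when people move SPE-IV-expanded human marrow MSCs into agarose: those cells die in the ITS medium that differentiates them as pellets, even though chondrocytes appear to do fine. For those MSCs, you add 5% SPE-IV from embedding onward.

You are extrapolating nothing to MSCs. Your pilot matches the real experiment in cells, gel, medium and duration, so it answers your question directly. Leave the recipe alone and cast the full series.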